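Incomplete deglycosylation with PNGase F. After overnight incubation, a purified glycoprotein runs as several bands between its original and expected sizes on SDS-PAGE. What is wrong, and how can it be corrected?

The ladder most likely reflects sites shielded by incomplete denaturation.

1. Heat 10 to 20 µg protein in 0.5% SDS and 40 mM DTT at 95 °C for 10 minutes.
2. Cool, then dilute twofold to give 50 mM sodium phosphate, pH 7.5, and 1% NP-40, which prevents SDS from inhibiting the enzyme.
3. Add 1 to 2 µL fresh PNGase F and incubate at 37 °C for 2 to 4 hours, digesting RNase B in parallel.

If RNase B fails to shift, replace the enzyme and buffers. If only your protein resists, consider its source. Plant and insect proteins can carry core α1,3-fucose, which requires PNGase A, ideally after proteolysis. Mammalian proteins may retain O-glycans, so try sialidase plus O-glycosidase. Intact mass analysis can identify any persistent species.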